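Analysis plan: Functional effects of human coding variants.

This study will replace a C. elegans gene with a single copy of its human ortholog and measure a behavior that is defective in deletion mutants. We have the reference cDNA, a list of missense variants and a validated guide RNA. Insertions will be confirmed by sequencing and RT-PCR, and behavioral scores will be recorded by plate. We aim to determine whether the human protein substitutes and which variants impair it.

Keeping both native flanks can make a functional, transcribed cDNA appear null. We will therefore use the native promoter, GFP::T2A, human coding sequence and unc-54 3′ UTR, retaining the selection cassette downstream, provided native UTR regulation is dispensable.

This arrangement is supported only for PTEN at daf-18, and its decisive component is unknown, so we will adopt it whole and validate it. Variant construction will begin only when the reference separates from a same-day matched null by comfortably more than plate variation. Failure will prompt array overexpression in the relevant tissue before any conclusion about conservation.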